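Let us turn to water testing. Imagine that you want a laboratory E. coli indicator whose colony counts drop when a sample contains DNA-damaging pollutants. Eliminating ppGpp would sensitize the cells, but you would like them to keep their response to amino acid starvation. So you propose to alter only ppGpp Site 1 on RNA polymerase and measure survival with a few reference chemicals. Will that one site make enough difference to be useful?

Choose the allele that disables the site: change β′ K615, I619, D622 and Q623 to alanine, and keep ω intact. With agents such as phleomycin, those cells are nearly as sensitive as cells without ppGpp, while Site 2 still handles starvation. The classic allele, which conceivably retains binding, is far milder and would tempt you to abandon the idea. Never write off a site before confirming that your mutant has stopped binding. For this indicator, build the four-alanine strain and test each reference chemical on it, wild type, a ppGpp null and the combined mutant.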